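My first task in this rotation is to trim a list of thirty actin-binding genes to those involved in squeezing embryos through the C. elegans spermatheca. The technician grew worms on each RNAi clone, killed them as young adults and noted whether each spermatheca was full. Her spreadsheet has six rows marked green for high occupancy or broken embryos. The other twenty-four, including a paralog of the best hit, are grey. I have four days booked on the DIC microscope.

It is tempting to spend all four days on the green rows, but those have already earned their place. The decision that could lose a real regulator is deleting a grey one. Worms roaming a plate may move embryos along with their body muscles, leaving occupancy normal in a knockdown that would mostly fail if the animal lay still.

So the grey paralog goes on the microscope first, followed by partners of the hits. I need live young adults, 5% agarose pads and 0.05 µm polystyrene beads, plus vector controls that reliably finish transit. I will follow each first ovulation at one frame per second for up to 30 minutes, starting with five animals and going to ten or more at any sign of trouble. Embryos that stick or slip backward are failures, which I will test against controls with Fisher's exact test before comparing timings.

Four days will not cover everything, so unfilmed rows become "unresolved." Only rows normal in both assays get cut. Such hidden defects are barely documented and could reflect mounting sensitivity, so I will record them as occurring under immobilization.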